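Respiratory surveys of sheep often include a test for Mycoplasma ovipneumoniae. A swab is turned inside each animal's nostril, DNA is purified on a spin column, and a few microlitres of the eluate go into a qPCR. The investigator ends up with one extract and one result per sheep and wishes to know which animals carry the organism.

Test every extract both undiluted and at 1:10, and count specific amplification in either well as positive. Undiluted DNA holds more target, but nasal extracts can inhibit PCR enough to erase the signal, even after column purification. Tenfold dilution costs about 3.3 cycles and may recover far more, sometimes revealing several times as many positives. The gain varies between assays, so check yours by counting the samples rescued. Even diluted nasal extracts can miss most carriers. Where possible, swab the nasopharynx, which gives more target, less background DNA and less inhibition.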